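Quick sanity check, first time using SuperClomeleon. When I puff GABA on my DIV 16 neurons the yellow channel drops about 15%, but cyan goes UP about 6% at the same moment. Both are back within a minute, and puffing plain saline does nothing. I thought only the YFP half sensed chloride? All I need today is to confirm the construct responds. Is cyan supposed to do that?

Yes, cyan is supposed to go up, and your construct is responding. You're right that only the YFP half senses chloride, but SuperClomeleon is a FRET sensor, so the cyan donor normally passes some of its energy to YFP. When chloride binds, YFP becomes a poorer acceptor, and the donor emits more of that energy as its own light. Yellow falls and cyan rises together, and a smaller change in cyan is normal.

The opposite directions are reassuring, because movement or a focus shift from the puff would usually push both channels the same way. Your flat saline control and recovery within a minute also fit GABA-evoked chloride entry followed by extrusion, as expected at DIV 16.

To finish up today:

- Subtract background from each channel and plot yellow divided by cyan. Your numbers give 0.85/1.06, or about a 20% drop in the ratio, with a lower ratio meaning higher chloride.
- Save an example trace with the exposure and puff settings, so you have a positive control for later cultures. If you repeat the puff, leave about two minutes for recovery.

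When you later want chloride in millimolar, you'll need a calibration and a pH check, since acidification also lowers the ratio. Neither is needed for today's purpose.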